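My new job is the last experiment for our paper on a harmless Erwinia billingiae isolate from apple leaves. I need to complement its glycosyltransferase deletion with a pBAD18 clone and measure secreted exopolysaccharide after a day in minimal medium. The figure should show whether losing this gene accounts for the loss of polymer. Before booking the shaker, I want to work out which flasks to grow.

The flask I must not misread is the one without inducer. In the related E. amylovora, uninduced pBAD18 carrying EAMY_2231 brings secretion back to the wild-type level, yet arabinose leaves it about as low as the mutant's. My gene may behave differently, but relying on induction alone risks calling a good clone a failure.

So I have two real tests, zero arabinose and 0.2% (w/v), both free of glucose, which would repress the promoter. The mutant with empty vector supplies the negative control for each.

If the induced flask disappoints, I'll add the wild type carrying my clone or empty vector under both conditions and follow growth and polymer per cell density. A drop in either with the induced clone, relative to induced empty vector, reveals harm without giving its mechanism. The induced failure then can't rule out my gene.

With no rescue anywhere, I'll withhold judgment and try intermediate doses. With repeatable rescue in the uninduced flask, the figure will say that the gene complements, whatever arabinose does.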